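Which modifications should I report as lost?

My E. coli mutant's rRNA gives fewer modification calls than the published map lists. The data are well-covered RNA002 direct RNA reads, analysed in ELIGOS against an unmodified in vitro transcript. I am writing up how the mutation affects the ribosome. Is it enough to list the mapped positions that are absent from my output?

Best answer: Run the parent through the identical workflow, and count a missing call as a candidate loss only where the parent has that call. Mark the others undetermined, or your list will include modifications that are present but invisible.

Decide site by site, because shared chemistry does not guarantee shared detectability. Wild type normally shows 23S m6A2030 but misses m6A1618, all three m5C sites and m4Cm1402. Thus a missing A2030 suggests reduced RlmJ methylation, while a missing A1618 tells you nothing. Findings vary between labs, so check that your parent follows this pattern.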